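Picture a graph of someone's reaching errors: a steep slope while they learn the apparatus, then a flat, jittery tail. To measure their everyday error correction, you want the tail. Include the slope, and its big errors depress your estimate. That's the general hazard of blending two behaviours: one drowns out the other.

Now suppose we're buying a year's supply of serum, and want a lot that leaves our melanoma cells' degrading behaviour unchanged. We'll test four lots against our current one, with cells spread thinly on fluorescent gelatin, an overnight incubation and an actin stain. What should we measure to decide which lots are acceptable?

Ask yourselves what a single score would blend. There's digestion directly under the cells, and there's digestion at a distance. If the first is abundant and indifferent to serum, it will dominate as the slope did. A lot that strongly suppresses the second could pass, and we'd be stuck with it for a year. Notice, though, that we want both of our components, so we won't be throwing either away.

Here's the biology you need. Distant holes probably arise from protease secreted on vesicles, and their number can change much more than the number under cells. Whether these sera do that, we have to find out. So hold density and time constant, mask the cells, and count twice: inside spots per degrading cell, and outside spots per cell-free area. Require a lot to match on both, and on the percentage of cells degrading. If distant counts differ, track cells in those sera on the same gelatin before blaming secretion, because a wandering cell leaves holes behind it too.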